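Subtracting a control also subtracts any part of the effect that the control reproduces.

Immunologists put equal attractant inside and outside a collagen droplet to give migrating cells no directional cue. Cells can drift outward anyway, possibly because collagen adsorbs attractant and leaves a faint gradient. Deducting that drift understates migration up a real gradient. A condition designed to be neutral need not be.

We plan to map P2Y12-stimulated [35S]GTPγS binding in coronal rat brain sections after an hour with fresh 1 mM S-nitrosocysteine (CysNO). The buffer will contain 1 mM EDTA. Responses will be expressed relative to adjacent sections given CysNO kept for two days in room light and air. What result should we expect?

The only baseline is an intervention presumed harmless. If it outdoes the treatment, the apparent effect changes sign. Old CysNO corresponds to the uniform droplet, but its activity is far greater: it almost abolishes receptor responses, probably through unidentified decomposition products. Fresh donor's real inhibition of P2Y12 will therefore look absent, or even like stimulation.

Aged CysNO cannot be assumed inert, however colorless it is.

1. Use untreated sections as the baseline, measuring basal binding under every treatment.
2. Test aged stock separately against untreated and pH-matched vehicle sections. Include adenosine A1, which fresh donor barely affects, and reject the stock if all responses collapse.
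3. Add 1 mM dithiothreitol during labeling. Fresh-donor effects should disappear.
4. Confirm with freshly made S-nitrosoglutathione.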